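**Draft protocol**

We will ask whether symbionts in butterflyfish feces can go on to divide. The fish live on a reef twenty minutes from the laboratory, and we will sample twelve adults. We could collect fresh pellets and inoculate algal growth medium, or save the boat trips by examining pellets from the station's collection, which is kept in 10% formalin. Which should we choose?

**Comments**

Collecting afresh because of a preservative can be wasteful. Spiders kept for years in strong ethanol, for instance, can still supply RNA for sequencing. Likewise, formalin-fixed symbionts reportedly retain a record of their condition, with those fixed alive excluding trypan blue and those already dead admitting it.

Such rescues work only when the question can be answered from a durable remnant. Yours concerns division, which fixed cells cannot perform and dye exclusion cannot prove. Fresh material is the right choice.

1. Collect unfixed pellets, keeping each fish's material separate.
2. Inoculate the medium promptly and incubate under light.
3. Follow symbiont numbers over time, confirming their identity under the microscope.
4. Report the proportion of fish whose samples yield growing cultures.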